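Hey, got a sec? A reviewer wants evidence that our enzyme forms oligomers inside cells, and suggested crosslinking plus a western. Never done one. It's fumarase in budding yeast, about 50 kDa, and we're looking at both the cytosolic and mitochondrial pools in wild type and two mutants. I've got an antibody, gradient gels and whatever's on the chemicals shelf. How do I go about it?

I'd use formaldehyde on intact cells, since it crosses the wall.

Resuspend about 10 OD units of log-phase cells per sample in PBS. Try 0, 0.25, 0.5 and 1% for 10 minutes at room temperature, then quench with 0.25 M Tris, pH 8. Wash, bead-beat and warm in SDS sample buffer at 37°C for 10 minutes. Blot for the roughly 200 kDa tetramer, including a duplicate boiled for 20 minutes to reverse crosslinks and, ideally, a fum1 deletion.

Both pools are the same size, so scale up, fix, spheroplast and fractionate, checking Pgk1 and a matrix marker for leakage. Matrix complexes may crosslink poorly and fall apart in SDS even when cytosolic ones hold, so before calling mitochondrial fumarase monomeric, check that a known matrix oligomer such as Hsp60 shifts. Compare oligomer-to-monomer ratios across strains within each pool, at one nonsaturating dose.

If you only get smears or monomers, try 0.5 to 1 mM DSS on spheroplasts, with blue native as supporting evidence.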